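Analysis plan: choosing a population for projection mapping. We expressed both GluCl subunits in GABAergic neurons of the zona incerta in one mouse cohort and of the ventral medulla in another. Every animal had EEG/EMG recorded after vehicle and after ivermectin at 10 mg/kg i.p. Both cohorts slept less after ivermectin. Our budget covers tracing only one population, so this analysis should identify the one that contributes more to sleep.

The ranking will wait until sleep loss can be attributed to the neurons. Ivermectin at 10 mg/kg can increase wakefulness and reduce NREM and REM sleep without any functional GluCl, so we could end up tracing cells unrelated to sleep. Existing recordings will be reported as matching the drug's own effect.

1. For each site, we will prepare mice with identical surgery but only the β subunit, which forms no working channel.
2. These controls will provide 24 hours of baseline and at least 48 hours after each candidate dose. A dose passes if no state shifts and confidence intervals exclude changes as large as those we seek.
3. Testing will begin at 5 mg/kg, since 2.5 mg/kg may do nothing even with both subunits. This narrow window rests on limited evidence, so we will also verify silencing electrophysiologically in each population.
4. All groups will receive vehicle, then ivermectin at the same circadian time, with four days of recording split by day and light phase.
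5. We will calculate (ivermectin − vehicle) in two-subunit mice minus (ivermectin − vehicle) in controls and test the group × treatment interaction.

Those estimates and their uncertainty will guide the choice.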